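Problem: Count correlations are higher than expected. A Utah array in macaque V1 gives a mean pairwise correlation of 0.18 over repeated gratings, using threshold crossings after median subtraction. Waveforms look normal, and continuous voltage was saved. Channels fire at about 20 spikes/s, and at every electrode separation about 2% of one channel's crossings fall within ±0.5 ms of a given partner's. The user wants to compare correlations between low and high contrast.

Go ahead with the existing crossings. Shared background voltage inflates correlations when it drives several electrodes over threshold at the same instant, and that calls for whitening across channels before detection. Its signature is an excess of submillisecond coincidences. Here, chance is 20 spikes/s × 1 ms, or 2%, which is just what the array shows at all separations. Whitening is therefore unlikely to add much.

Correlate the counts within each stimulus condition and compare contrasts as usual, allowing for differences in firing rate. Remember that multiunit pooling and slow drift can both raise the values.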